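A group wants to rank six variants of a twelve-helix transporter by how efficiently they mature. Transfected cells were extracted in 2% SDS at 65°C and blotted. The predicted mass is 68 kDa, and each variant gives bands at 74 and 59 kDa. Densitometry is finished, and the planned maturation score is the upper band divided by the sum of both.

That score measures maturation only if the cells made the upper band. Hydrophobic helices bind SDS unusually, which can put glycosylated monomer below prediction. They also clump during SDS extraction at 65°C, potentially moving most signal into a band roughly a quarter higher. The ratio would then measure aggregation.

Therefore, before ranking, extract membranes overnight at 4°C in 1% dodecyl maltoside, clarify, and denature in reducing SDS buffer overnight at room temperature. Blot alongside the heated extracts. If signal returns to 59 kDa, abandon the score. An unchanged upper band merits glycosidase testing.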